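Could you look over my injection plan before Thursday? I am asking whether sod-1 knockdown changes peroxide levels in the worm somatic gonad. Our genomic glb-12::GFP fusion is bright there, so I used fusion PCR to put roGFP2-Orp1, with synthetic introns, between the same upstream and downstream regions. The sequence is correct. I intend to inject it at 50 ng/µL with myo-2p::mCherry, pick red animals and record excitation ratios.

Add the native glb-12 introns to that mix, or you may get red worms with nothing to measure. Your GFP fusion contains them, and these flanks depend on them for somatic gonad expression. The sensor's synthetic introns are no replacement.

You need no new cloning. Run three short PCRs on genomic DNA to recover intron 1, introns 2 and 3 together, and intron 4. Clean up the products and include each at 2–6 ng/µL, keeping the sensor at 50 ng/µL and the marker at 2.5 ng/µL. Reduce any carrier by the amount you have added. The fragments probably work by joining the sensor in the array.

Neither that explanation nor the size of the effect is established, so inject your original mix too. Examine ten or more animals across several lines, using the original mix and your genomic fusion as references. Judge success by signal in the somatic gonad alone. Because arrays are lost from some cells, record ratios only in worms that clearly express the sensor there.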